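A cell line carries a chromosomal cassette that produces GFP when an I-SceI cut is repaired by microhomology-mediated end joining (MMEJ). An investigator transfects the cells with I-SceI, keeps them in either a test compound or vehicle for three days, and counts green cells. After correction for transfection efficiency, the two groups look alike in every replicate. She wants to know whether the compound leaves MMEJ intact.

**1. Do equal readings establish equal repair?**

No. A compound can make an integrated reporter fluoresce without the nuclease, replacing the signal lost through inhibition. Neither replicates nor transfection correction removes that contribution.

**2. What should she run next?**

She should test vehicle and compound, each with and without I-SceI, at matching dose and duration, and read the no-nuclease pair first. Unchanged background supports her original comparison. A rise that is appreciable beside the nuclease-induced signal makes it confounded. Evidence for this artifact is narrow, so each drug and reporter needs its own check.

**3. How can she measure repair if background rises?**

Subtraction is only approximate, because the signals may not add. She should pretreat for two hours, transfect a pre-cut, non-replicating reporter with a transfection marker, and read at 24 hours, running intact reporter in parallel for each treatment. F is positive count times mean intensity for the reporter, divided by that product for the marker. She then compares 100 × F(cut)/F(intact) between treatments. A decrease supports chromosomal inhibition without proving it.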